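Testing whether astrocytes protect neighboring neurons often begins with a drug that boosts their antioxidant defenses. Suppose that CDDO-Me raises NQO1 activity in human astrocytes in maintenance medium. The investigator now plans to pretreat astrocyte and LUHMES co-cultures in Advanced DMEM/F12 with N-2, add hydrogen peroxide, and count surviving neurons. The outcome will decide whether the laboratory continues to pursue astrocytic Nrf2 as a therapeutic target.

The customary design carries the validated dose into co-culture and compares it with vehicle, but this assumes that the pathway still has room to respond. Advanced DMEM/F12 medium can itself lift astrocytic Nrf2 to an apparent ceiling. A Keap1-directed drug then yields roughly no induction, and unchanged survival says little about the target.

Before any peroxide challenge, plate astrocytes alone at co-culture density in maintenance medium, the neuronal medium and Neurobasal/B-27, matching the planned exposure time. Apply vehicle or 10 nM CDDO-Me for about 30 hours and measure NQO1 within the assay's linear range. Calculate B, the vehicle activity divided by that in maintenance medium, and F, treated divided by vehicle within each medium. High B with F near 1 suggests saturation. Nrf2 siRNA should remove the rise, while non-targeting siRNA should not.

Replace the base first, because the rise requires neither cAMP nor GDNF, and replication cannot recover the response. Neurobasal/B-27 has the best support, though only from limited work in astrocytes alone. Begin survival experiments once B is near 1 and the co-culture both differentiates and responds.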